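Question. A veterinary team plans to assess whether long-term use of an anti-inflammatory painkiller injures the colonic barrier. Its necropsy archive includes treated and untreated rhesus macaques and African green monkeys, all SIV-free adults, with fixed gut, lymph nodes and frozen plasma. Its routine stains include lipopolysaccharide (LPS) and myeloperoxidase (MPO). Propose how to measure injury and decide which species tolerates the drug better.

Model answer. The comparison spans groups that differ in much besides the injury of interest. Wherever an indicator also responds to one of those background traits, the trait can be mistaken for the effect. For example, an enzyme can seem to favour methylated pectin when it is probably responding to that product's shorter chains.

Here the indicator would be local staining, and the background traits are uptake, retention and resident cells. Untreated, healthy green monkeys have more colonic LPS and MPO than healthy rhesus, at levels seen in some chronically SIV-infected rhesus. Nevertheless, their epithelium is intact and almost no LPS appears in peripheral nodes. The cause and size of the gap are uncertain, but it could make them seem the more drug-sensitive species.

These markers should therefore never rank the species directly. Average 9–12 fields at 200× per animal, and compare treated with untreated animals within each species, relative to individual variation. Measure the percentage of damaged epithelial length using claudin-3. Assess escape from the gut with LPS and E. coli stains of axillary nodes, supported by plasma LPS and soluble CD14. The species that tolerates the drug better is the one with the smaller increase in breaks and spread over its own untreated controls.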